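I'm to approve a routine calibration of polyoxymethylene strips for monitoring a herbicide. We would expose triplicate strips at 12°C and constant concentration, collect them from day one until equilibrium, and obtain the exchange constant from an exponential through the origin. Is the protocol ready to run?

The origin is stipulated here, never tested. If a stipulated value is wrong, the fitted ones compensate. I remember that overstated ion permeabilities make a voltage dye look too sensitive, although its calibration stays smooth.

If these strips absorb quickly while internal diffusion layers form, my constant will swell to cover that, and I'll think they equilibrate sooner than they do. With strips I can only suspect it.

In plastic particles, this transient can raise a zero-forced constant roughly tenfold and flip comparisons behind a good fit. So I'll add collections from the first minutes, then refit with a free intercept and no (0,0). If the intercept is appreciable and the constant drops, I'll model the transient using equations for a sheet.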